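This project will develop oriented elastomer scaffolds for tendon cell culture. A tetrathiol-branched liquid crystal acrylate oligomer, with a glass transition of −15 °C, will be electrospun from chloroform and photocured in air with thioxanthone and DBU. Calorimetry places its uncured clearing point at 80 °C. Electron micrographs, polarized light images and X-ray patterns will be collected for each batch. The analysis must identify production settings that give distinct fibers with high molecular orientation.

**Primary comparison.** The starting condition will be a drum surface held near 50 °C by an infrared lamp. Each run will be paired with an unheated run from the same solution. Both will use a 26 °C chamber, a surface speed of 8 m/s and 365 nm light at 0.4 W/cm².

**Rationale.** Keeping the collector cool to limit flow overlooks the fact that these fibers stay fluid until they crosslink. Warmth can preserve more structure, probably because earlier gelation outweighs faster relaxation.

**Outcomes.** All mats will be washed in dichloromethane before imaging, so that uncured material is not scored as fiber. Fusion and birefringence will be assessed separately, since a mat can pass on one and fail on the other. X-ray scattering and load-free thermal cycling will confirm retained orientation.

**Decision rule.** We will adopt heating if the pairs favor it. Merged or weakly birefringent fibers will prompt checks of illumination and initiator loading before any cooling.

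**Limits.** The expected benefit has only qualitative support, and the best temperature is unknown. Infrared heating may also hasten drying, so an improvement will not establish the mechanism.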